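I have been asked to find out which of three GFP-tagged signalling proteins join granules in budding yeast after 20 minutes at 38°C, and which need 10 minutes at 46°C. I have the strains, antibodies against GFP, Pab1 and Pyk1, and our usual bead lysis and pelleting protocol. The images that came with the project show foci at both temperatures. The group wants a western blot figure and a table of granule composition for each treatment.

What would an empty pellet lane at 38°C tell me? A native pellet holds only what survives lysis. Severe heat makes sturdy granules, but mild-heat associations may fall apart in the extract, and I would record a difference in stability as a difference in recruitment. Pab1 cannot reassure me, because it can pellet while another protein is lost. I therefore need to crosslink cells before breaking them, with native samples alongside.

1. As soon as stress ends, I will split every culture, including the unstressed one, and fix a little for counting foci.
2. I will harvest one half immediately. The other gets 1% formaldehyde (about 0.7 ml of 37% stock per 25 ml) and 1 hour in ice water, then 0.1 M glycine, harvesting and washing.
3. I will lyse both with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. I will clear at 2,000 × g, save a total sample, then spin at 10,000 × g and keep both fractions. Each spin takes 10 minutes at 4°C.
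5. I will reverse crosslinks in sample buffer at 95°C for 20 minutes, blot, and divide each pellet-to-supernatant ratio by that of identically processed unstressed cells.

Formaldehyde can trap bystanders, so I need enrichment over the fixed unstressed control, with Pyk1 staying soluble. If Pyk1 pellets, I will reduce fixation and look for unbroken cells. Separately, 100 µg/ml cycloheximide added 10 minutes before stress should block granules that depend on polysome disassembly.

My table will call native enrichment stable, and foci with enrichment only after fixation probably labile. Support for this rescue is thin, so I will treat the conditions as a starting point and check the blots against foci counts. Naming the granules will take colocalization at each temperature.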